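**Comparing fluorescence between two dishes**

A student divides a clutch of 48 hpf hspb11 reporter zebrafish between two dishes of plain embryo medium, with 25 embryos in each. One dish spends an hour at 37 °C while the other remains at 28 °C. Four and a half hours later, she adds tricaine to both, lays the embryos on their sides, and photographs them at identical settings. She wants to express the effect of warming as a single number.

Fluorescence from this reporter after mild warming appears to reflect increased muscle activity. An anesthetic present during the warm hour can therefore suppress induction and make a simple comparison misleading. Here, however, the embryos were heated in plain medium and met tricaine only at photography, so their muscles were free to respond.

The ordinary calculation applies. The student measures the same trunk region in every embryo, averages each dish, and divides the heated mean by the control mean. She reports that ratio, with its uncertainty, as the fold induction.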